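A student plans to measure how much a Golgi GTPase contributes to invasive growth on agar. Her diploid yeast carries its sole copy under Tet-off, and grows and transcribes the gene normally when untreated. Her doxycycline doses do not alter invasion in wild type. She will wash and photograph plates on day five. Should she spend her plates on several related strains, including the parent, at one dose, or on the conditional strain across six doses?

The usual worry is a side effect of doxycycline, but these doses leave wild-type invasion alone. Less obvious is that every point in the dose series, including zero, rests on the same prior manipulation. A control that carries a weak version of the treatment makes the full version look smaller. In yeast ageing, D-serine seems an inert partner for the nutrient L-serine, yet at high doses it also prolongs survival, for unknown reasons, and so masks part of the nutrient's benefit.

Here the doubtful control is the untreated conditional strain. If, for illustration, it invades half as well as wild type and repression lowers that to 40% of wild type, the series shows a 20% loss where the total is 60%.

Replacing a promoter can partly disable a gene while transcript level and growth stay normal, so she should choose the first design. Her strains should be the parent, the conditional strain, and an add-back made by integrating the gene with its own promoter and terminator into the latter. She should plate all three with and without a dose that lowers the transcript while largely sparing growth. Calling wild-type invasion W, untreated conditional invasion U and repressed invasion R, she reports U/W, R/U and their product R/W, attributing any baseline shortfall to the gene only if the add-back repairs it.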